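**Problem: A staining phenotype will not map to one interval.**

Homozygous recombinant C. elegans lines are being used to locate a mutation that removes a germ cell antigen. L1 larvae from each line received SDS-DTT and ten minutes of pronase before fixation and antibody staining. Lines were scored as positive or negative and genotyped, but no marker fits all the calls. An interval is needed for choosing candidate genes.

A map built from these calls could count impermeable lines as mutant. Apparently normal strains can require 7–30 minutes of pronase, so ten may leave some closed to antibody.

**Remedy:** Restain the negative lines, ending each digestion individually. View 1–2 µL every few minutes, and quench with serum-containing L-15 once fragments and free cells start increasing. Trust that sign over the quoted range, which reflects one laboratory's experience. Score unstained lines that remained intact at 30 minutes as missing data, and then repeat the mapping.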